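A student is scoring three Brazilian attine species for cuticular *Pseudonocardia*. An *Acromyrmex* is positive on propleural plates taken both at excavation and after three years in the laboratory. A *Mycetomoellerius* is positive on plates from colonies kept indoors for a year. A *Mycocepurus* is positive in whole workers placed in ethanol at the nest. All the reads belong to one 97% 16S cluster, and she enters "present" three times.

Positive reads can arise from native cuticular bacteria, from bacteria that settled during captivity, or from bacteria inside the ant.

**Question 1. Does the stable *Acromyrmex* record validate the *Mycetomoellerius* entry?**

No. Retention in one genus says little about acquisition in another. Captive ants can pick up Actinobacteria missing from wild colonies, including *Pseudonocardia*, probably because their glands also feed newcomers. The entry should be "unknown".

**Question 2. The *Mycocepurus* workers were wild, so can that entry stand?**

It must also become "unknown". Early-diverging attines can carry *Pseudonocardia* internally, and gut and cuticular forms share a 97% cluster. Grinding whole workers loses the location.

**Question 3. How can she resolve both entries?**

She should fix young workers and foragers from several nests on collection, then directly sequence plates and guts as separate samples, alongside blanks and a known carrier. Consistently positive plates mean presence. Adequately sampled negative plates mean absence for that population and body site, whatever the captive ants carry. Gut detections go in their own column.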